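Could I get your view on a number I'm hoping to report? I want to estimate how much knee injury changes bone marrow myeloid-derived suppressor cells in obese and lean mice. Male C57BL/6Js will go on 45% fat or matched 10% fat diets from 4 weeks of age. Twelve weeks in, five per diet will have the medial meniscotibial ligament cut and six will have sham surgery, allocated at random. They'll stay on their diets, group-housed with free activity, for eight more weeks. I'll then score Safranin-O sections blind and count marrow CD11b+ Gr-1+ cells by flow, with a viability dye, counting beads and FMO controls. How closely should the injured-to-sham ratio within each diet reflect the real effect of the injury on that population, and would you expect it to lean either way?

The ratio compares randomized animals on the same diet, at the same age and interval after surgery. Effects of obesity on myelopoiesis, and proportional losses during marrow recovery, should therefore largely divide out.

One possible distortion is that sham surgery itself causes inflammation, which could raise the denominator and pull the ratio toward one. That would require the response to a small incision to persist for eight weeks. It should largely subside within the first few, whereas the destabilized joint keeps degenerating. Sham is also the appropriate reference for isolating the ligament injury.

Another concern is identity. Marrow CD11b+ Gr-1+ cells are mostly ordinary neutrophils, monocytes and their precursors, so a large change in a small suppressive subset could barely move the total. This limits what the cells can be called, but does not bias the ratio for the gated population.

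Precision is the larger practical limit. Assuming a rough between-mouse variation of 15 to 20%, five injured and six sham animals give a standard error of about 9 to 12% on the ratio, and a 95% interval of roughly 20 to 30% either way.

The ratio within each diet should thus be an approximately unbiased estimate of the injury's effect at eight weeks, with no substantial lean expected. Modest effects may remain unresolved, and a difference between diets will be less certain still. It can be reported with its interval as CD11b+ Gr-1+ cells per consistently sampled bone, reserving the suppressor label for cells tested functionally.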